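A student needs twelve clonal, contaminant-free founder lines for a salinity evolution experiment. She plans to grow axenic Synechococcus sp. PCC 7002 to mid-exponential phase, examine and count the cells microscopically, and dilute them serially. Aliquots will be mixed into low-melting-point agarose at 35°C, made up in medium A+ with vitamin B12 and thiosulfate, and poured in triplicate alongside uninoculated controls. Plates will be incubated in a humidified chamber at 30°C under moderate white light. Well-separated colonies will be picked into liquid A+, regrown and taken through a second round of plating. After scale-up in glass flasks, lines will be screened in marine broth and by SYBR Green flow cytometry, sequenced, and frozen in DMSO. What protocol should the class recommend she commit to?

Recovering colonies from single cyanobacterial cells is often the hardest part of founding clonal lines. Sparse cells are vulnerable to peroxide and to impurities in ordinary agar, and axenic cultures have no companion bacteria to protect them. Here, purified agarose, thiosulfate and moderate light all reduce that risk. PCC 7002 also requires vitamin B12, which the medium supplies, so there is no evident nutritional reason for isolated cells to fail.

Heat shock during pouring is unlikely, because this strain grows well at about 38°C and low-melting-point agarose remains liquid at 35°C. Once set, the gel stays solid at 30°C. Growth will be somewhat slower than at the optimum, but the humidified chamber limits drying, which could otherwise concentrate the salts and select for tolerance before the experiment begins.

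A colony could arise from two attached cells, or a pick could catch a neighbour embedded at another depth. However, this strain is normally unicellular, microscopy will reveal clumping, and a dividing pair consists of sisters anyway. Choosing well-separated colonies through two rounds of plating makes mixed ancestry improbable. The strain carries several chromosome copies, so one cell could harbour more than one allele, but repeated isolation and regrowth favour segregation, and sequencing will document each founder's starting genotype.

Hidden heterotrophs are the remaining concern, since they can live on cyanobacterial exudates and some will not grow in marine broth. Flow cytometry covers that gap by revealing DNA-stained cells that lack photosynthetic pigment fluorescence, and sequencing offers another chance to detect foreign organisms. The starting culture is already axenic, and screening follows scale-up, so it also covers contamination introduced during handling. Freezing in DMSO is suitable for this strain.

The class should recommend that she go ahead as planned. The risks of poor recovery, mixed founders and undetected contamination all appear low, and there is good reason to be confident that this protocol will provide twelve suitable lines.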